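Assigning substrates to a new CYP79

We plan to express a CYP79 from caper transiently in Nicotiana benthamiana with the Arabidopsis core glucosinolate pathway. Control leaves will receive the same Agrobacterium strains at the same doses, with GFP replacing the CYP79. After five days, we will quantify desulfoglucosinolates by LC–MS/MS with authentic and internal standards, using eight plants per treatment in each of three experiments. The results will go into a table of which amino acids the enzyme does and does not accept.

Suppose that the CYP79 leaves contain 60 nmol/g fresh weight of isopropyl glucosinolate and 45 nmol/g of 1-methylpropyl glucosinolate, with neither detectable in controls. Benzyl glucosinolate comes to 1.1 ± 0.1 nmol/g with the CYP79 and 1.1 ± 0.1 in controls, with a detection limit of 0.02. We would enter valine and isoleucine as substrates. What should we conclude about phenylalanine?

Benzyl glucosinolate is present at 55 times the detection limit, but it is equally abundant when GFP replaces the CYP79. The control signal presumably comes from a little phenylacetaldoxime made by the leaf itself. Before subtracting it, we need to ask whether adding the CYP79 leaves that source undisturbed.

There is reason to doubt it. The enzyme sends 105 nmol/g of branched-chain products through the same downstream steps, roughly a hundred times the background, and it draws on the host's P450 reductase. Either demand could crowd out a weak host route. Matching the Agrobacterium doses does not control for this, since GFP makes neither demand. The 1.1 nmol/g in the CYP79 leaves could thus be all host product, all enzyme product or a mixture, however tight the error bars are.

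Valine and isoleucine can go in as substrates, but I would mark phenylalanine as undetermined, with minor activity possible, and report both benzyl values as measured. Before changing that entry to a yes or no, compare phenylacetaldoxime formation in CYP79 and GFP microsomes given phenylalanine alone, checking separately that the CYP79 preparation turns over valine.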